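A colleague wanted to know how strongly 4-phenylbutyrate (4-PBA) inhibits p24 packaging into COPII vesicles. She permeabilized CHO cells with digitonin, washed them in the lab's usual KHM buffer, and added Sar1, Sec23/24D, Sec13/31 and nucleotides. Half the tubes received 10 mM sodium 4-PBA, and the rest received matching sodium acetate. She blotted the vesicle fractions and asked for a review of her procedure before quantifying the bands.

She should repeat the experiment in chloride. KHM contains about 110 mM acetate, and her control tubes add more. Acetate binds the Sec24 B-site arginines that recognize the carboxylates of export signals and 4-PBA. At tenfold excess over a drug with millimolar affinity, it could depress baseline packaging and hide part of the inhibition.

The reaction and final membrane wash should use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. She should also exchange the coat proteins into chloride and balance the drug with NaCl. Permeabilizing in KHM is still fine.

After budding for 10 minutes at 37°C, she should divide the treated/control ratio for p24 by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, provided these change together. This corrects for lost vesicle yield. She can expect the drug to roughly halve packaging, while Sec24D L750W will define complete blockade.

How much acetate interferes in budding is not established. She can find out by comparing both salts at equal ionic strength, with and without drug.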